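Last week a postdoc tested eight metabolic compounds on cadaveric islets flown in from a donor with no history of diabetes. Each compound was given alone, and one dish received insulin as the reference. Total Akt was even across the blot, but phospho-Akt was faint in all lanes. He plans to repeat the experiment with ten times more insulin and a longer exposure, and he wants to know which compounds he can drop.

He cannot drop any yet, because nothing shows that these islets could respond. Resistance to insulin and IGF-1 is common after human islets have been isolated and shipped, including those from non-diabetic donors. One contributor is ongoing mTOR/S6K1 inhibition of IRS proteins. That obstacle sits past the receptor, so tenfold more insulin may change little.

The repeat should pair ligand with MSDC-0160 to turn mTOR down. After overnight recovery, he should give 150 islets per dish vehicle, IGF-1 (100 ng/mL), MSDC-0160 (10, 20 or 50 µM), or both agents, for 90 minutes at 37°C with serum present. He should scale Thr308 and Ser473 signals to total Akt and then to vehicle. The lowest combination dose that clearly exceeds vehicle and IGF-1 at both sites becomes his reference, provided that phospho-S6 falls relative to total S6.

All eight compounds then need retesting with and without IGF-1, since his first layout could have hidden a sensitizer.

Published experience is uneven, so he must verify the rescue himself. A brief IGF-1 pulse on starved islets belongs in that check and will suffice if it works reproducibly.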